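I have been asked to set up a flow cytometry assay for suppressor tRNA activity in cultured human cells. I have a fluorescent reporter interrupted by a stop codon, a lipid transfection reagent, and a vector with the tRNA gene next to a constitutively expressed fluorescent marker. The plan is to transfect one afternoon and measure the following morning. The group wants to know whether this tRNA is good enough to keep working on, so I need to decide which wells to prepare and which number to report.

I need to separate the quality of the tRNA from the effect of its vector. The tRNA is transcribed by Pol III and the marker by Pol II. In lipofected A549 cells, putting a CMV- or EF1a-driven marker on a suppressor tRNA plasmid sharply lowers the fraction of cells with readthrough, even at matched copy number and total DNA.

My usual checks would miss that. With CMV at 20 hours, about as many cells express the marker as with a marker-only plasmid, and the few responders are about as bright as those given the tRNA alone. I could see good delivery with scarce readthrough and wrongly discard the tRNA. The effect is known for closely spaced cassettes in that line during the first day. It isn't established in other lines, but I can't assume they escape it.

These are my steps.

1. I will obtain the same vector with the whole marker cassette removed.
2. I will transfect the two versions side by side at equal copy number, keeping the reporter constant. The shorter plasmid weighs less, so I will make up the total DNA with promoterless filler.
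3. I will harvest both at the time planned for the real assay.
4. I will divide readthrough-positive cells by all live cells, multiply by 100, and compare the versions. This is the step that matters most, and I must do it without a marker gate.
5. If the marked vector falls short, I will first try co-transfecting the marker on its own plasmid. Recovery isn't assured, and some marked cells may lack the tRNA plasmid, so I will measure the same percentage again.

I won't count on flipping the cassette, since tandem and convergent layouts behave alike, or on exchanging CMV and EF1a, since both cause a large loss. If the existing vector directly yields enough responders for our work, I will keep it. Otherwise, I will assess the tRNA using the unmarked version.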